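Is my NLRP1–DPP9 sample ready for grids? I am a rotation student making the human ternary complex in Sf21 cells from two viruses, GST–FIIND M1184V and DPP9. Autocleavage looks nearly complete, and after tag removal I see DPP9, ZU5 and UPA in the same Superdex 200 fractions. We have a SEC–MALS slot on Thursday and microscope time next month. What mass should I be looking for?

Cleaved FIIND remains a single, very stable particle that melts near 70 °C, so even complete cleavage frees too little UPA. Your target needs both a whole FIIND and another UPA inserted into DPP9's active site. Those three bands can all come from the binary complex, which pulls down and coelutes but has a Kd of only 2–4 µM. On Thursday it will probably fall apart, giving DPP9 dimer at 190–200 kDa and a small FIIND peak.

Repeat the infection with SUMO–UPA as a third virus. Put residue 1213 immediately after SUMO so that the cells' proteases generate the correct N-terminus. Purify as before, discard void and oligomer fractions, and inject at 0.5–1 mg/ml. You should get a double peak whose halves need separate fits. Look for 250–265 kDa in the front half, which suggests one FIIND and one UPA per dimer, although occupancy on grids may differ.

Not every lab sees the same behavior, so use your current sample to check that the heavy peak is missing without extra UPA.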